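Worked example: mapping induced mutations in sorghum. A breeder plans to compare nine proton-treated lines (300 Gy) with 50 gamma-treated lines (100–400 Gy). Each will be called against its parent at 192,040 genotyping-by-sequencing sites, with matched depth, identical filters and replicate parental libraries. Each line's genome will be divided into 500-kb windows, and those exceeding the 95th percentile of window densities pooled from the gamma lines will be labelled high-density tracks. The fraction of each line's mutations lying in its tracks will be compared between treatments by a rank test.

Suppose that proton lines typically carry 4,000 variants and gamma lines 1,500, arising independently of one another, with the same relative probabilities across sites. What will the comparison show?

I'll start with what a fixed density cutoff assumes. It works as a measure of clustering when the genomes being compared have similar mutation totals, so that a crowded window is equally surprising in each. Here the proton lines carry about 2.7 times as many variants, yet the cutoff comes from the gamma lines. Matched depth and filters make calling comparable, but leave that difference intact.

Is it large enough to matter? Sorghum's genome of roughly 730 Mb gives about 1,500 windows, so I expect about one variant per window in a gamma line and 2.7 in a proton line. In a rough Poisson model, the gamma 95th percentile is three, so a track needs at least four variants. About 2% of gamma windows and 28% of proton windows would qualify. Those windows would hold roughly 8% of a gamma line's mutations and 50% of a proton line's, with every mutation arising independently.

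My calculation assumes evenly observable DNA, whereas genotyping-by-sequencing samples sorghum unevenly, usually favouring the gene-rich arms. That unevenness, along with variation across gamma doses, will raise the cutoff and change my percentages. It won't remove the effect, because the relative site probabilities are shared and every callable window has a higher expected count in the proton lines. Dividing by each line's total doesn't remove it either, since more windows qualify as that total rises.

I therefore expect a much higher fraction of mutations in tracks in the proton lines, very probably significant by the rank test, produced entirely by mutation burden. It would not show proton-specific clustering. To test that, I would repeatedly subsample all lines to a common variant count and recompute the cutoff and tracks, or compare each line with simulations preserving its total and the site probabilities. Under the stated assumptions, the excess clustering should then disappear.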